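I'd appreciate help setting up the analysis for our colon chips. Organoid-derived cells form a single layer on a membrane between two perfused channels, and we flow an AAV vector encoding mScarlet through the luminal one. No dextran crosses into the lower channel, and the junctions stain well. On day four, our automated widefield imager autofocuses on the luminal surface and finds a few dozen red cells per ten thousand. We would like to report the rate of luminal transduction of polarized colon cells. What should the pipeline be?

Move the readout to a confocal microscope first. As on an insert, a leakproof layer in a chip can carry unpolarized cells on its surface. They may be transduced far more readily, and your imager cannot separate them from the epithelium below. Its autofocus may even favor them.

1. Fix inside the channel and label nuclei, ZO-1 and E-cadherin.
2. At predetermined positions, scan from the membrane to beyond the topmost cell at intervals of 1 µm or finer.
3. Segment the epithelium without mScarlet, then reslice each red cell in XZ and YZ. Score it as integrated if it shares the nuclear layer and junctional belt, or overlying if it rests above them. Log uncertain cells and those at channel walls separately.
4. Express integrated positives as a percentage of all integrated cells, with the overlying count beside it.
5. Test for extrusion before discounting that second group. Collect luminal effluent as your apical wash, since flow can remove shed positives. Also fix some chips earlier and count surface cells in undosed chips.

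If red cells start within the layer and later turn up above it or downstream, day four will understate entry.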